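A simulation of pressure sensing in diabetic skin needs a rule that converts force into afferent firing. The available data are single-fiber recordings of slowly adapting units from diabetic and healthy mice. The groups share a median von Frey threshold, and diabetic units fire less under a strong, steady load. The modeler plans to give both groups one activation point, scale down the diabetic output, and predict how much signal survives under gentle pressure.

A filament reading only brackets threshold T between neighboring forces, often twofold apart. Equal readings therefore permit unequal thresholds. If firing above threshold follows R = g(F − T), fewer spikes at force F could mean lower gain g or higher T. Scaling g merely weakens gentle responses, whereas raising T can abolish them.

Shrinking the bracket toward zero gives a continuous ramp. Apply one under force feedback, matching tip and rate across groups, take first-spike force as T, and then fit g from sustained steps. Evidence for better sensitivity is indirect, so compare both threshold measurements within fibers.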